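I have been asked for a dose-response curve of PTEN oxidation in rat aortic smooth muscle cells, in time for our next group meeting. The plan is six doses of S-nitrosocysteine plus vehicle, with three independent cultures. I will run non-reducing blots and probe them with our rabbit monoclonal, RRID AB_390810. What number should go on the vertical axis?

A quick plot of oxidized/(oxidized + reduced) would understate the response. In these cells, this antibody detects oxidized PTEN poorly, so the reduced band fades without a matching gain elsewhere. The protein is still there, because DTT brings the band back. Ascorbate does not, which points to a disulfide.

I need to split every lysate, vehicle included. One portion gets no reductant, and another gets 20 mM DTT for 30 minutes at 25°C with shaking. I will quench with non-reducing sample buffer containing 100 mM maleimide and run equal loads on one gel. My normalizer must be total protein, since summed PTEN shrinks as oxidation rises.

At each dose I will compare the summed bands without reductant against the DTT signal. If DTT fails to restore the control level, I must look for protein loss, irreversible oxidation or incomplete reduction.

With a short sum and full recovery, I will plot 1 − (treated reduced band/vehicle reduced band) from the no-reductant lanes. The axis will read "loss of reduced PTEN", since this is not a calibrated oxidized fraction.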